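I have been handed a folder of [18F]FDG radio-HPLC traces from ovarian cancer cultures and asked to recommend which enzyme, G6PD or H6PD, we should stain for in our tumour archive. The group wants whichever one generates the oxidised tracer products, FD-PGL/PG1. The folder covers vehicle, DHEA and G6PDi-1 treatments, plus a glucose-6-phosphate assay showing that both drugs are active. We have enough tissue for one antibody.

My antibody choice depends on an enzyme assignment these files cannot provide. Despite inhibiting glucose-6-phosphate oxidation, both drugs can elevate uptake and FD-PGL/PG1. That would steer me towards H6PD, although its knockdown may barely affect a peak that G6PD knockdown largely removes.

Before spending tissue, I will retest the drugs in lysates with FDG-6-phosphate. Above all, I will label intact cells after knocking down each enzyme separately, confirm depletion by blotting, and choose whichever enzyme's loss lowers the product. Published findings are limited and mixed, so I need that check in our own cultures.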